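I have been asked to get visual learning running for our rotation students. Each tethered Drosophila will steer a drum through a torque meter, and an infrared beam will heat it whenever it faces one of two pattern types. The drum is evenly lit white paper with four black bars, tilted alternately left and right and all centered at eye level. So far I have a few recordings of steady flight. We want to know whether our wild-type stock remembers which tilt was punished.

Do I need to move the bars before I start? Height is a known problem when patterns appear on black. There, flies can tell eye-level patterns apart and dodge the heat, yet show almost no memory afterward, so I would raise the patterns 10–20° above the eye's equator.

This drum is white, and that advice does not carry over. On white, flies tend to fixate best somewhat below eye level, and the evidence that memory is better down there is too weak to justify a rebuild. Bars at different heights on white can also create a strong preference for the lower one, but mine all share one height. The drum can stay as it is.

I will level each head as usual, record a pretraining period, train, and test with the heat off. Half the flies will be punished for each tilt. For every fly I will calculate (safe time − punished time)/total time, then ask whether the test scores exceed zero and the pretraining scores.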